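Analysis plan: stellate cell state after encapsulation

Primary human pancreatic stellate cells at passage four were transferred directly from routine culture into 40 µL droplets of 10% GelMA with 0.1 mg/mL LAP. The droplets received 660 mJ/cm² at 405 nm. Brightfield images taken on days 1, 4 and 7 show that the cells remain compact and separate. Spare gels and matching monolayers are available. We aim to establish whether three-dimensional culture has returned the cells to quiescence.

The natural first move is to score circularity and measure activation markers. Neither establishes that the cells are alive, and this exposure to LAP and light, although usually thought gentle, can kill stellate cells. Radical injury is the likely, though unproven, explanation.

Viability will therefore be our first outcome. We will stain spare gels for live and dead cells, and digest others in 3 mg/mL collagenase for 30 minutes for annexin V/propidium iodide cytometry.

Next we will repeat the encapsulation with paired flasks. One will spend its last two hours before harvest at 37 °C in medium containing 5 mM pH-neutral N-acetylcysteine, to build intracellular protection. The other will receive plain medium. Both will be washed three times with PBS, keeping antioxidant out of the setting gel, and cured identically.

If pretreatment improves survival and yields star-shaped networks by day 7, the original roundness probably reflected damage. Some death will remain. Only in viable cultures will we compare ACTA2, CTGF, IL6 and LIF with monolayers, and similar expression will not count as proof of quiescence.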